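It seems safe to expect a sea urchin embryo given the BMP inhibitor Smad6 to resemble one lacking BMP. Yet modestly higher doses also suppress responses to Nodal, probably because the pathways use related components. Both restrict the ciliary band, so its expansion overstates what BMP does.

Similarly, gadolinium is used to isolate the inward sodium leak that neurons gain when external calcium and magnesium fall. It appears to block an unidentified outward current as well, and the two partly cancel. In each case, the blocker reaches two contributors to one measurement.

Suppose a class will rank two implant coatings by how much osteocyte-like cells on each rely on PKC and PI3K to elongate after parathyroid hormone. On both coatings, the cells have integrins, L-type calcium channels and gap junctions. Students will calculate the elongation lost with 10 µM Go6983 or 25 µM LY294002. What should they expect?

Each score comes from subtracting the response under a single inhibitor, so it absorbs whatever else that inhibitor changes.

| Blocker | Intended target | Likely second process | Target's role looks |
|---|---|---|---|
| Smad6 | BMP | Nodal | Too large |
| Gadolinium | Sodium leak | Outward current | Too small |
| Go6983 | PKC | L-type channels | Too large |
| LY294002 | PI3K | L-type channels | Too large |

Students will probably find strong apparent reliance on both kinases, even if neither is needed.

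Both drugs reportedly affect L-type channels, so a single off-target can produce both hits while passing replication, viability and phosphorylation controls. Before ranking the coatings, test unrelated inhibitors on each, including a PKC-zeta pseudosubstrate and wortmannin (up to 1 µM, replenished, with phospho-Akt checked). Add the PKC activator PMA without hormone. Test nifedipine and diltiazem separately, confirming any high-dose block by channel knockdown. Score reliance on a kinase only where independent perturbations agree.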